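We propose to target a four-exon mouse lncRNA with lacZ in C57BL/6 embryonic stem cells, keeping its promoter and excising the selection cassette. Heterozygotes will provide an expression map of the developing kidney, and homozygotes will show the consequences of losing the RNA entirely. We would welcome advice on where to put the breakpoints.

Review: One alteration is being asked both to destroy a gene and to imitate it. Instructions for expression can lie within a gene, so the more you remove, the less faithful the imitation may become. Here, the deletion that guarantees a null could leave you without a kidney map.

A replacement starting in exon 1 can give a phenotype yet fail to report, even with the promoter intact. Most do stain, but near-complete replacement of Hotair fails where an exon 2 allele succeeds, possibly because regulatory or splicing elements are lost.

Since you need both outcomes, build two alleles. For mapping, keep exon 1 and the first intron, and replace from exon 2, giving lacZ its own start codon and Kozak consensus. Check its pattern by in situ hybridization. Because the retained RNA might still function, make a fuller deletion as your null, and compare their phenotypes.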